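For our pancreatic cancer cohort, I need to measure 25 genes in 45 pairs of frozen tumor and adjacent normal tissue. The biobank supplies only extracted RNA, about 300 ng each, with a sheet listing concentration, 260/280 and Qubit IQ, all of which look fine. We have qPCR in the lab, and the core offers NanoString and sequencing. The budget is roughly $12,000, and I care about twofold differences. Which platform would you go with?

I'd go with NanoString, after checking the RNA on the core's TapeStation or Bioanalyzer. It resolves twofold changes comfortably, measures all 25 genes from about 100 ng, and tolerates partly degraded RNA.

That tolerance matters because pancreas is rich in RNases, and adjacent normal tissue is often more degraded than tumor, which can masquerade as differential expression. Your sheet doesn't rule this out: 260/280 reflects purity, and Qubit IQ can look good on RNA with a poor RIN. Ask for RIN and DV200 (the percentage above 200 nucleotides) on all 90, using a high-sensitivity assay. It takes a few nanograms each and probably $500 to $1,200 in total.

For the run itself:

- Get a quote for 96 reactions, including custom probes and core fees. It may be close to your budget, so ask whether Elements or PlexSet chemistry is cheaper.
- Include five or six reference candidates, such as PUM1, TBP and POLR2A, and normalize to the most stable. Avoid GAPDH, which tends to rise in these tumors.
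- Load 100 ng, increasing to 150 to 200 ng where DV200 is below about 50%. Flag pairs with either sample below 30%.
- Pilot six pairs spanning the quality range, and always keep partners on the same cartridge.
- Add acinar and stromal markers, such as PTF1A and PDGFRB, since cell composition alone can produce twofold differences. Avoid digestive enzyme transcripts, which can saturate a lane.

Analyze paired log2 ratios with false discovery correction, and check that hits don't track RNA quality.

Choose qPCR if the quote is too high or your key genes are very weakly expressed. Reverse transcribe 100 to 150 ng with random primers, keep amplicons under 100 bp, and preamplify for 10 to 14 cycles if needed. Expect over 5,000 wells in duplicate with references. Sequencing is preferable only if you also want discovery, and 90 rRNA-depleted libraries would probably exceed $12,000.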